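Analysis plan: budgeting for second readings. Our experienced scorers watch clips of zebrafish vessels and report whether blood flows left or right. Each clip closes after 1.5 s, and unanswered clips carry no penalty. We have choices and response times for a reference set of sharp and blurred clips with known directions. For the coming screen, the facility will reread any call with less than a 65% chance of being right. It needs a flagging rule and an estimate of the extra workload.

The budget depends chiefly on the accuracy of late calls. A fixed-bound diffusion model cut off at 1.5 s levels out above chance and could overstate final accuracy by some twenty points, leaving guesses unflagged. Scorers who know the window may accept ever weaker evidence as it closes. We will therefore provisionally expect very few blanks and an early accuracy peak followed by a gradual fall to about 50%, even for sharp clips.

1. We will count unanswered clips by scorer and clip quality.

2. For each combination, we will fit individual calls with logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), where p is accuracy and RT is response time. Requiring b1 ≥ 0 accommodates premature guesses. A grid search will select the breakpoint a with the least squared error.

3. We will evaluate the curves at 1.5 s and report the group confidence interval. The slowest bin would flatter this endpoint because it includes earlier calls.

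4. We will infer urgency only if a steep fall, a near-chance endpoint and rare blanks coincide. Variable drift also lowers late accuracy, but approaches chance only by leaving too many clips unanswered.

5. We will compare fixed bounds with a model adding one rising urgency signal to both accumulators, estimating its offset and shape. Both models will include drift variability. Predicted blanks and late accuracy will be assessed alongside BIC, which scarcely registers rare late calls.

6. Since the endpoint is partly extrapolated, we will confirm that the RT tail is smooth and that the regression does not falsely reach chance on simulated fixed-bound data.

7. Where b2 is negative, we will flag calls slower than a + (0.619 − b0)/b2, since logit(0.65) ≈ 0.619, plus any early calls fitted below 65%. Workload is the flagged and blank fraction multiplied by the expected clip count, summed over qualities.

Support comes from practised adults judging motion, and results differ among laboratories. The facility should test the rule on held-out reference clips and reassess it for novices or scorers who often time out.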